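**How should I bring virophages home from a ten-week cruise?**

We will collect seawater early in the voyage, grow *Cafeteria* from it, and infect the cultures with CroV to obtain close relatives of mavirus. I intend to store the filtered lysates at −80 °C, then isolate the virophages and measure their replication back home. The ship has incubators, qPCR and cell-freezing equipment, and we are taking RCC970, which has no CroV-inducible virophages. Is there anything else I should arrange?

**Best answer**

A replication signal arises when infectious virophage and CroV meet in a host cell and new virophage genomes are made. Your thawed filtrates could contain plenty of detectable DNA and still give no increase, because these particles lose all infectivity on freezing and thawing. My own hunch is that some structure needed for entry gets damaged. I wouldn't gamble the cruise on a cryoprotectant, and reinfecting the wild cultures at home will give you varying mixtures.

Get the virophages into host genomes while you are aboard, and freeze the cells.

1. Filter fresh lysate twice at 0.22 µm to remove CroV. If the titre is low, amplify as in step 6 first.
2. Inoculate RCC970 without CroV. Allow a week for integration, moving 1 mL into 20 mL of fresh medium every other day.
3. Use qPCR to pick cultures with 0.1–0.3 virophage copies per host genome, where multiple insertions should be uncommon.
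4. Dilute to 0.3 cells per 200 µL well and grow for a week. Screen for the virophage polymerase B gene and cryopreserve positive clones.
5. Revive replicate vials and add CroV at MOI 0.01–0.1, with CroV-infected unmodified RCC970 as the negative control. Filter as before once at least 90% of cells are dead.
6. Expect a low yield, and amplify once in unmodified RCC970 with virophage at MOI 0.01 or lower and CroV at MOI 0.1.
7. Confirm that the product multiplies only with CroV. Sequence it ashore, and retest the bank now and then in case recovery declines.

You will capture only virophages that integrate and reactivate, missing those that CroV fails to induce or that emerge too sparsely to clone. For working filtrates, my rule would be 4 °C and two weeks at most.

Start cloning from your first fresh lysates, and keep live sources running until thawed vials have given you infectious virophage.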